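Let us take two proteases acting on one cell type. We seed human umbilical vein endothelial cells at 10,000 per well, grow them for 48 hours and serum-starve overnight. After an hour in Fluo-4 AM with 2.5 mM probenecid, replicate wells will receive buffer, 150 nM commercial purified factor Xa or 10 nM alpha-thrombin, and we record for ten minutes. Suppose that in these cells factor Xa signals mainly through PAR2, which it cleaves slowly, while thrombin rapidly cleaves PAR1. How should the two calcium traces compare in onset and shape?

The shape of each trace depends on how quickly activated receptors accumulate. Both PAR1 and PAR2 can drive phospholipase C and calcium release from stores, and each receptor is shut off soon after cleavage. Rapid cleavage therefore delivers a concentrated burst of IP3, whereas slow cleavage supplies a trickle of active receptors. With a trickle, cells take longer to reach threshold and do so at different times, which broadens the signal averaged over a well.

One possible complication is thrombin in the factor Xa preparation. Endothelial cells can respond to a few tenths of a nanomolar thrombin, corresponding to roughly 0.1–0.3% contamination of 150 nM factor Xa. Mimicking the fast response to 10 nM thrombin would probably take nanomolar amounts, around 1% or more, which is unlikely in a good purified preparation. Smaller traces could add a weak, slow component, but the premise is that PAR2 carries most of the response, and such an addition would not reverse the comparison. Serum starvation and medium changes also leave little prothrombin from which fresh thrombin could form. Including hirudin with factor Xa would readily confirm the attribution, since it blocks thrombin and spares factor Xa.

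The fifteenfold higher concentration of factor Xa might seem to offset its slower cleavage. However, thrombin binds a dedicated recognition sequence on PAR1, and its advantage in cleavage efficiency is likely to be orders of magnitude, so that excess should not close the gap.

Thrombin should thus give an almost immediate, steep rise, peaking at roughly 10–30 seconds and decaying over a few minutes towards a low plateau. Factor Xa should give a visible lag, roughly tens of seconds to a minute or more, followed by a slower rise to a broader, probably lower peak and a more gradual decline. Buffer should remain flat apart from any small addition artefact, and ten minutes should capture the difference.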